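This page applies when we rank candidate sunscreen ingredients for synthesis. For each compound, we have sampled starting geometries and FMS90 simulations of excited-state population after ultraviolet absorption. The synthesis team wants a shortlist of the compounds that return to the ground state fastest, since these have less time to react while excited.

1. Rank only runs with omax at 0.4–0.6. It is both the minimum parent-child overlap at spawning and the maximum overlap between the back-propagated child and existing functions. Raising it cannot converge the basis, and either 0.9 or 0.1 can make a fast compound look slow despite good energy conservation.
2. Place csthresh at the onset of the coupling peaks in each compound's low-threshold pilots. Missed peaks can distort populations even more than omax does.
3. Use poptospawn ≤ 0.01 so that weakly populated functions can still spawn. Keep the standard optimized widths, because populations are sensitive to them.
4. Rerun the same starting conditions at omax 0.4 and 0.6, because this range is only empirical. If populations shift, tally accepted spawns and failures of each overlap test before issuing the shortlist.
5. Leave extreme omax runs out of the ranking's uncertainty, since their slower decay probably reflects lost spawns.
6. Label the ranking as a prediction, because numerical stability does not demonstrate accuracy.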